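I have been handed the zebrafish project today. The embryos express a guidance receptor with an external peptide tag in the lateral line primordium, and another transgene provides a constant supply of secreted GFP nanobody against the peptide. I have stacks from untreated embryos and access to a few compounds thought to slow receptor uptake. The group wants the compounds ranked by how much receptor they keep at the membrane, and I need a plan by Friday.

Most people would outline the tissue and put the brightest treatment at the top. But I never wash this label away, and each labeled receptor that enters a cell takes GFP along. I cannot assume that endosomes extinguish it promptly. My best inhibitor could give my darkest embryos.

With surface signal S, uptake rate constant k and internal fluorescence lifetime T, the steady-state total is S(1 + kT). Supposing kT is 3, a complete block that doubles S would eventually halve the brightness.

My first and most important job is therefore to find the dominant pool in untreated embryos. I will sum green fluorescence in puncta and compare it with the diffuse sum. I will also bleach both pools in a directly tagged line, expecting lateral recovery at the membrane and little in isolated vesicles. Immobile surface clusters could fool me, so I need AP-2 and Rab7 markers too.

Second, I want red on the receptor's cytoplasmic tail. Red alone suggests biosynthetic carriers, and red with green means present or past surface exposure. Embryos without the peptide tag should lack green labeling.

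Third, I will score total green and puncta density separately for each compound. If both drop, my first suspect is reduced uptake.

Fourth, I need an acute dynamin block with identically handled controls. Vanishing puncta would support an endocytic origin. Surviving puncta would not exclude it, so I would verify the block and turn to the two colors, endosome markers and AP-2 depletion.

Fifth, a compound might simply impair production. I will check red for expression and intracellular retention, and confirm that nanobody is still secreted.

Finally, I will judge membrane distribution with a direct endogenous tag, avoiding overexpression artifacts.

Support for dimming comes from a single worm receptor, so I must measure the effect in fish. If our signal is mostly on the membrane, brightening remains plausible.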